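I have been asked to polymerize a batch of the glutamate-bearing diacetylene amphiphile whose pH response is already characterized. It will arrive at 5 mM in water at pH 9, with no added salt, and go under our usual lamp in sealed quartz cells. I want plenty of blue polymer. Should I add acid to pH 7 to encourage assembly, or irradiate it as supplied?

Evaporation under the lamp would be most people's concern, but the cells are sealed. What makes me pause is promoting assembly by removing charge, because a helpful push can overshoot. With this molecule, going down to pH 5 in pursuit of a gel gives substantially less polymer, probably through unfavourable packing.

That penalty requires passing the optimum, though, and my adjustment doesn't. I would be starting at pH 9, where this amphiphile barely reacts, and stopping at pH 7, its best known condition. The sequence, solvent and concentration are those for which that holds, so the ordinary expectation that acid will help is correct.

I will take the first option, adding dilute acid with stirring until the meter reads 7. Then I will fill the cells with the liquid, irradiate, and record the spectrum as usual.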